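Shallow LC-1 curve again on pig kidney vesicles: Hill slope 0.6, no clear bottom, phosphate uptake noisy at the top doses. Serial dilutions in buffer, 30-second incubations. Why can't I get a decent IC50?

Most likely LC-1 is precipitating or sticking to plastic during dilution in buffer. Dilute serially in DMSO, then add each dose directly, keeping final DMSO at 0.5 to 1%. To check, spin your old top dose and see whether the supernatant loses compound or turbidity.

If the curve stays shallow, try these in order:

- Binding may be incomplete, so preincubate for 10 to 15 minutes and include LC-1 in the uptake mix.
- Thirty seconds may exceed the linear range, so try 5 to 10.
- Other transporters may contribute, so subtract sodium-free uptake and let the bottom float.
- LC-1 blocks NaPi-IIa, IIb and IIc, so your curve could blend several potencies. Their shares in pig are uncertain, so compare with the NaPi-IIa selective inhibitor BAY-767.

Use about ten half-log doses, excluding insoluble ones. If there's still no plateau, report inhibition at the highest soluble concentration instead of forcing an IC50.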